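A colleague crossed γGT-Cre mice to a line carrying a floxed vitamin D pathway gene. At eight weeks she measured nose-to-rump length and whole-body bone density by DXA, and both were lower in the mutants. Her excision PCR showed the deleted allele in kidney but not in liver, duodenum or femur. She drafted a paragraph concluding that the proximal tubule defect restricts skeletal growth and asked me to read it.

Letting one femur stand for the skeleton is customary, but γGT-Cre can recombine in the spine while long bone tests negative. Vertebrae and limb bones come from different embryonic tissues, and both of her measurements include the spine. Wedged or fused vertebrae could shorten a mouse and shift its projected density either way, with no help from the kidney.

I asked her first to run the PCR on lumbosacral spine from several mutants, separating vertebrae from cord and using ear to screen for germline deletion. She should also radiograph the spines, even in mice that look normal, and tabulate vertebral defects and curly tails by genotype.

If the spine is positive, both measurements are potentially confounded. Femoral length and density, backed by mineral and hormone assays, would then make a better case for a renal effect. The evidence for spinal deletion is narrow, and it may be harmless for her gene, so her own cross must settle the matter. Meanwhile, her paragraph should name the four tissues tested and say that axial deletion has not been excluded.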